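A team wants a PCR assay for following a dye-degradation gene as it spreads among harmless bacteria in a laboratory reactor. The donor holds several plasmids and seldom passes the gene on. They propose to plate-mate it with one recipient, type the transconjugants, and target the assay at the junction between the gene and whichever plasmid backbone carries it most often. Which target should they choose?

1. What could this assay miss?

It could miss the gene on other backbones. With rare transfer, different recipients can yield different main products, as with one Salmonella IncA/C–IncX1 donor.

2. What should precede choosing targets?

Labs obtain differing results, so the team should check locally, dividing independent donor cultures among several reactor strains. If products track culture rather than recipient, they need more independent matings.

3. What should the assay cover?

They should list products for each recipient and cover them all, claiming coverage only for tested strains, even if those agree.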